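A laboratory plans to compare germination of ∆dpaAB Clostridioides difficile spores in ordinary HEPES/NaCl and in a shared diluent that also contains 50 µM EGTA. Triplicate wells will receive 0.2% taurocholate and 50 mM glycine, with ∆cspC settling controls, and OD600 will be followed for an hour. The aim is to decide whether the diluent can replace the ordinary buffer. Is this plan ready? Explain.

Model answer: The comparison withdraws an ingredient that may serve several functions. Such treatments can disable them together, which misleads whenever the whole defect is assigned to just one.

Germination appears to need low-micromolar calcium, probably as a cofactor, far below the levels at which calcium is a co-germinant. EGTA inhibits at only 2–10 µM, so using it as a minus-calcium control makes the signal look essential.

That inhibition will very likely occur here, but the laboratory is assigning it to no particular function. A diluent that blocks germination is unsuitable whichever role it disrupts, so separating the roles cannot change the decision. The plan is ready. Run both buffers as described, correct for settling, and reject the diluent if it reduces germination.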